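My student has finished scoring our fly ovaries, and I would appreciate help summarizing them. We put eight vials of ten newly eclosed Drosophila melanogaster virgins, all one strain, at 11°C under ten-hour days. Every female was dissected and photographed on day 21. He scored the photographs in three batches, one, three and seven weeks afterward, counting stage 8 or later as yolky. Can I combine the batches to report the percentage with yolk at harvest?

The deciding detail is that every ovary was photographed on day 21. Your three batches therefore represent the same length of cold exposure, and you can combine them.

Pooling would mislead if living females had remained at 11°C for one, three and seven weeks. Yolk can be present in roughly half early on, become rare near three weeks, and return to about half later without rewarming. An average across those ages would hide the brief period of deep arrest. Nothing of that kind happens to a photograph waiting to be read.

Proceed in the normal way:

1. Match each female to her original vial, and count her once, as positive if either ovary meets your criterion.
2. Divide the positives by the number scored in each vial.
3. Report the mean of the eight proportions and show the individual values. Its standard error is their standard deviation divided by the square root of eight.

Label the result as yolk incidence after 21 days, and state the strain, temperature, day length and stage cutoff.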